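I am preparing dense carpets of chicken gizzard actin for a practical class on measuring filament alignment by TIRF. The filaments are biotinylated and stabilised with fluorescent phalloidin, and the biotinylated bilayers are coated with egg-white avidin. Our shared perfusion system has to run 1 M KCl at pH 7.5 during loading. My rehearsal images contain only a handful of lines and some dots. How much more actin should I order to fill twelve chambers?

Order neutravidin before you order more actin. Avidin captures filaments efficiently when its positive charge can attract their negative charge. Molar salt masks this pull, so even well-biotinylated filaments can float above vacant binding sites. Loading at 50 mM KCl would suit avidin, but your buffer is fixed. Neutravidin carries little net charge and works at either concentration.

First, inspect a rehearsal chamber in widefield before rinsing. Look for filaments drifting over the empty membrane. Your dots may turn out to be long filaments caught at a single point.

Next, saturate a new bilayer with neutravidin and wash out the excess. Gently deliver actin to about 10–100 nM, giving each dose ten minutes. Expect to need two to five doses, followed by five to ten chamber volumes of the same buffer.

Finally, repeat the preparation with unbiotinylated filaments, since high salt does not guarantee specific attachment. Few should remain.

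Support for this linker choice is mainly qualitative. Verify coverage with your gizzard actin in the class imaging buffer, then scale that chamber's consumption to twelve.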